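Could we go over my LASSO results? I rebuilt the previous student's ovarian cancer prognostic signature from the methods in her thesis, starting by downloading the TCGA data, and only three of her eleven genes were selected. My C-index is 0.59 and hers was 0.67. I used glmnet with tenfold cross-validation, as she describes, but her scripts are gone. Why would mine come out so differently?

Most likely you've done nothing wrong. LASSO picks somewhat arbitrarily among correlated genes, and random fold assignment changes the penalty, so three of eleven is unsurprising. A C-index near 0.6 is also typical of validated ovarian expression signatures.

There are three things I'd check:

- Her 0.67 may have been measured on the training patients, which is optimistic. If yours came from held-out data, that could explain the whole gap, so calculate both.
- You may have different data. TCGA ovarian has microarray and RNA-seq versions, and GDC has reprocessed the latter. Compare her platform, endpoint, and patient and death counts with yours.
- Her settings may differ. Look for lambda.min versus lambda.1se and any univariate prefiltering, which inflates performance if done outside cross-validation.

The quickest test is to score your patients with her eleven genes and coefficients, refitting if the thesis omits them. Getting about 0.67 suggests that your data are comparable and the difference lies in selection or evaluation. A much lower value points to the data or preprocessing.

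Then repeat your pipeline on 200 bootstrap samples, recording how often each gene is selected, and save your seeds and fold assignments. Finally, test both fixed signatures in independent cohorts from curatedOvarianData, which is the fairest way to decide whether either is worth building on.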